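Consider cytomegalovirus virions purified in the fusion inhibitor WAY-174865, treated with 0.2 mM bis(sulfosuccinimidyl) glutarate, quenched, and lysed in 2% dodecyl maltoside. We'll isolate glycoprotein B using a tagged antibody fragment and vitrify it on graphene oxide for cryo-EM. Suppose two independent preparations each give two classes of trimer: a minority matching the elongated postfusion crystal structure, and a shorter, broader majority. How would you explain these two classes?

Glycoprotein B sits on the virion in a metastable prefusion form and refolds irreversibly into a long postfusion rod, a change that removal from the membrane readily provokes. We restrain it in two ways before adding detergent: the inhibitor holds it against refolding, and the cross-linker ties together neighboring lysines.

Could the cross-linker itself have created a compact shape? Its spacer is only about 8 Å long, so it joins residues that already come close, and it cannot pull a stable postfusion rod back into another fold. Random distortion would also give us heterogeneous particles that average poorly, whereas we see the same defined class in two preparations.

We therefore interpret the shorter, broader majority as prefusion glycoprotein B, preserved from the viral envelope. The elongated minority is postfusion protein that had either already refolded on the virion or escaped stabilization and refolded during isolation. The two classes show us one protein before and after the rearrangement that drives membrane fusion.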